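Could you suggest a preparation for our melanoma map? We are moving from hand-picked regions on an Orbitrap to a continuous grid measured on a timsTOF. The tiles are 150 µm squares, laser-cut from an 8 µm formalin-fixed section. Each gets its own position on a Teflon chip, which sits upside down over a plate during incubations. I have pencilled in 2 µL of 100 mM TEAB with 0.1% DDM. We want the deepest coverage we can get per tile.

Drop the DDM, and switch to 13 µL of 25 mM TEAB per tile. Whichever spectrometer follows, your digestion happens in droplets hanging from Teflon, where detergent probably has little adsorption to prevent. Expect coverage to be highest at zero and to decline with dose, so merely reducing DDM is unlikely to be best. The larger volume also tolerates evaporation during handling.

Not every laboratory sees this penalty. Before cutting the grid, try 0%, 0.02% and 0.1% DDM on at least five matched tiles each, search each group independently, and compare depth and precision.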